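A microscopist would naturally assume that a vessel marker outlines every vessel. Yet in fixed rat brain, collagen IV staining often fades where astrocytes wrap vessels most densely, possibly because antibody cannot get in. Real segments then go uncounted.

Similarly, antibodies stain cells inside nematode larvae only after the cuticle is opened. Strains need different digestion times, for unknown reasons, so a fixed time can leave some blank. In either case, a negative may reflect access alone.

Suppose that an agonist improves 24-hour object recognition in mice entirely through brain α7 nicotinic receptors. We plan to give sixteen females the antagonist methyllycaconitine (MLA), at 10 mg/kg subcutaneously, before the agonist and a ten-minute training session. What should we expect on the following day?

Again, a reagent must pass an obstacle, and whatever it misses cannot respond.

| Part | Vessels | Larvae | Mice |
|---|---|---|---|
| Reagent | Antibody | Antibody | MLA |
| Obstacle | Possibly astrocytes | Cuticle | Blood–brain barrier |
| False reading | No vessel | No protein | No role for α7 |

**Prediction:** The improvement may survive. This dose may occupy only about 16% of brain receptors, raising the agonist concentration required just 1.2-fold under simple competition. Failure to block is therefore inconclusive, although MLA does work in some laboratories.

**What to do:** Check brain occupancy in separate mice at your own route and timing, and select a blocker that nearly saturates. NS-6740 gives about 98% at 10 mg/kg subcutaneously. Confirm that it blocks a known α7 agonist without itself altering memory or exploration.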